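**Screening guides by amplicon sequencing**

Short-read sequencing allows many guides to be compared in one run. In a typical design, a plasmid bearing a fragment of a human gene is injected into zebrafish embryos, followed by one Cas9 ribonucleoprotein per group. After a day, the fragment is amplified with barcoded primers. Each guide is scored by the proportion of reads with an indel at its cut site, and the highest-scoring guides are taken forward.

It is tempting to sequence crude embryo lysates and rely on read depth. However, extra reads only measure a diluted proportion more precisely. Cytoplasmic plasmid appears to remain mostly intact and still contributes reads, pushing real editing toward the error background. Prepare the template from nuclei, by homogenizing the embryos cold and pelleting the nuclei twice through 1 M sucrose. Inject about double the ribonucleoprotein used for chromosomal targets. The extent of the dilution is poorly documented, so barcode the cytoplasmic fraction as well and compare its indel frequency with the nuclear one.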